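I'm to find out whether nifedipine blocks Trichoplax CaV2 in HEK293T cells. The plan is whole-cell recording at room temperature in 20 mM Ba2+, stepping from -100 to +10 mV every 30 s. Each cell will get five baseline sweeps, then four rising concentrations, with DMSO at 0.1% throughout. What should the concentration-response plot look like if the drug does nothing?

Flat, provided each reading leaves the next one untouched. But I'm probing one specimen repeatedly while raising the dose. In any such design, a response that fades with probing is weakest at the top dose, and the treatment gets the credit.

My probe is the voltage step, and this channel's Ba2+ current does shrink from pulse to pulse, for reasons nobody knows. So I should expect a downward curve even from an inert compound, and I could end up fitting an IC50 to pulse number.

Waiting won't rescue it, since the decline persists with 60 s rests at -100 mV. What stops it is 50 ms at -200 mV immediately before every test step. I'll put that in baseline and drug sweeps alike, keep the 30 s spacing, and watch the leak. The first dose goes on only once repeated steps in vehicle give level peaks.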